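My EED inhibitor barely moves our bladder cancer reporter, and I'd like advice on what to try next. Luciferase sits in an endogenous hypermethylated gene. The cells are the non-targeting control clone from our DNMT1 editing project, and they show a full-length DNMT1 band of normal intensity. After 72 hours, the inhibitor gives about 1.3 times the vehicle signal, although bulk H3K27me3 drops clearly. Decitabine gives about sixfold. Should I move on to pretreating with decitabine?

Yes, go ahead with pretreatment. Strong induction from an EED inhibitor alone is something to anticipate in cells left with a small amount of truncated DNMT1, where genes can remain methylated yet be loosely repressed. Your control clone has a normal supply of full-length protein, so that exception does not apply. The fall in H3K27me3 shows that the compound works, and the ordinary reading is that methylation is keeping the gene off.

Choose a decitabine dose that gives submaximal induction and lets the cells keep dividing, since demethylation depends on replication. Treat with that dose or vehicle for three days. Then split each group between EED inhibitor and vehicle for another 72 hours, giving four arms.

Correct luminescence for viable cell number and express it relative to the arm that received only vehicle. Your key comparison is the combination against decitabine alone, repeated in independent cultures. Confirm by bisulfite sequencing that pretreatment lowered promoter methylation. There is no need to troubleshoot the weak single-agent response.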